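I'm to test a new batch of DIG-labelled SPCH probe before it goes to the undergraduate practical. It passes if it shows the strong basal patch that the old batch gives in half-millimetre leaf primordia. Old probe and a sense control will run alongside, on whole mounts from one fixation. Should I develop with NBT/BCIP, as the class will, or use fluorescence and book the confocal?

The obvious worry is that degraded tissue RNA could make a good probe look bad, but the old batch on the same material would expose that.

What gives me more pause is using a stain that may show only part of a pattern. NBT/BCIP can overlook isolated SPCH cells above the basal zone, probably for want of sensitivity, making the domain seem shorter and its overlap with MUTE smaller. If I were mapping that boundary, I'd need tyramide fluorescence and confocal stacks of tissue cleared in ClearSee with Calcofluor.

For that error to arise, though, some conclusion has to rest on unstained tissue. Mine rests entirely on colour appearing in the strongest region. Unseen apical cells couldn't change the verdict.

So NBT/BCIP it is. I'll develop all three sets for the same time, and pass the batch if its basal patch matches the old one and the sense control stays blank.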